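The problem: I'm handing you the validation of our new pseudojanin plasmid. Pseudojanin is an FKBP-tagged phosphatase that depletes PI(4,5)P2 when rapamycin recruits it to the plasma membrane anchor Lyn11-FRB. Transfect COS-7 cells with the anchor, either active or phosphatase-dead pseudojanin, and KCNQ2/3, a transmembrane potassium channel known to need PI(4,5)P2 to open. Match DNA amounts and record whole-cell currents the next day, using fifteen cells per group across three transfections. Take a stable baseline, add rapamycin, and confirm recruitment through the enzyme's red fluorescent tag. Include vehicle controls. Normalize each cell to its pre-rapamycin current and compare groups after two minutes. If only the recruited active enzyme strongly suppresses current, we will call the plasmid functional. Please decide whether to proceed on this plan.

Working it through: The validation depends on recruited enzyme removing PI(4,5)P2 faster than the cell replaces it, within the two-minute window. From general knowledge of this system, rapamycin at usual concentrations drives recruitment within tens of seconds, and a recruited 5-phosphatase depletes the lipid on a similar timescale. KCNQ2/3 binds the lipid weakly enough to follow its fall within seconds. Resynthesis takes minutes, and pseudojanin also removes the precursor PI4P. Because recruitment is effectively irreversible, depletion should win and persist. With a time constant of even 30 seconds, the response would be about 98% complete at the comparison.

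Whole-cell dialysis could cause rundown that resembles suppression. However, a stable baseline is required, and the vehicle and phosphatase-dead groups undergo the same dialysis. A direct effect of rapamycin, or of crowding protein onto the membrane, would also appear with the dead enzyme. Neither could produce strong suppression confined to the recruited active construct.

Overnight activity of unrecruited enzyme could lower the starting current. That would defeat the test only if too little current remained to measure, which the baseline would reveal, while partial reduction is handled by normalizing each cell. Cells lacking the anchor could give false negatives, but visible movement of the red tag checks for that directly. The channel is a transmembrane protein, so it stays in place as the lipid falls, and its current reports the change promptly.

Sample size is also adequate. If active enzyme suppresses current by roughly 80% and controls lose 10%, with a standard deviation of 20 percentage points, fifteen cells per group give a standard error of about seven points on a difference of seventy. Three transfections will show whether the result repeats. The assay does not separately establish PI4P phosphatase activity, but the function at issue is inducible PI(4,5)P2 depletion, which it does test.

None of these objections survives the existing design, and confidence in an interpretable result is high. The work should proceed as written, with the plasmid called functional if only the recruited active enzyme strongly suppresses current.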